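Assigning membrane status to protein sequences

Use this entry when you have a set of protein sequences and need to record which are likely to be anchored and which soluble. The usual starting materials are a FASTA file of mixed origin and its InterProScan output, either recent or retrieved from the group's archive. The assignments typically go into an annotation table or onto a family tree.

A quick reading can label membrane proteins soluble. Around 2013, the online service could silently skip helix predictions for sequences already in UniProt, reportedly owing to license terms. One changed residue restored them.

1. Mark archived negatives from possible UniProt matches "undetermined", because selecting every application does not prove that each ran.
2. Run TMHMM and SignalP directly on the originals. This is the essential step, because it bypasses stored results.
3. If you must use InterProScan, disable precalculated lookup and confirm that the predictors are installed. Failing that, substitute one residue conservatively, avoiding termini, hydrophobic segments and catalytic motifs so that predictions barely change. Log the edit and use the original elsewhere.
4. Include a known UniProt membrane protein, both intact and edited, because evidence for the fault is limited and versions may vary. Helices confined to the edited copy confirm it.
5. Compare the ends with homologs and transcripts, since truncation also removes anchors.
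6. Note each helix's position, since an N-terminal one may be a signal peptide.
7. Reserve "predicted soluble" for complete sequences with a verified run and no anchor, since other negatives are uninformative.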